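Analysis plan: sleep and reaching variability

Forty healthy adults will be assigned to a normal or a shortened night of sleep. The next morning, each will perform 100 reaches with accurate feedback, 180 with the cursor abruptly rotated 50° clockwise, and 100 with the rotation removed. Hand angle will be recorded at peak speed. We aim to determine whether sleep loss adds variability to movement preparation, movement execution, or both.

**Primary model.** Hand angle will equal a slow state plus a fast state x_f plus execution noise of variance σ². Planning variances will be s² and s² + κ²x_f², respectively. Omitting the scaling can leave mean learning intact while inflating execution variance and hiding most fast planning variance.

**Estimation.** We will maximize individual Kalman likelihoods, approximating x_f² by its predicted second moment. Execution noise will also drive learning, except for an anticipated fraction q, fitted between zero and one.

**Model choice.** Support for scaling is limited, so we will also fit two κ = 0 models, with execution variance σ² or σ² + λ²(previous error)². We will report AIC but rely chiefly on residuals from noise-free trajectories. Their variance and lag-one autocovariance will be computed in moving 21-trial windows, averaged across participants, and compared with identically processed simulations. Persistent planning noise predicts increased autocovariance after onset. Error-dependent execution noise predicts a decrease, plus a strong variance spike at washout.

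**Outcomes.** If scaling is favored, we will compare σ², s², κ, q and trial-averaged fast planning variance between groups. Refitting simulations from every model will quantify precision and bias.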